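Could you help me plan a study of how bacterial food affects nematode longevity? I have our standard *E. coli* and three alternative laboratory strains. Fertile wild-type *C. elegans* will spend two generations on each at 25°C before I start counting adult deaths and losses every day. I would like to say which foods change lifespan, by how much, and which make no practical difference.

Expect these foods to act mostly before about day 10 of adulthood. Survivors tend to last similarly long, so a logrank test, which suits constant mortality ratios, may overlook a real gain.

1. Write the generalized Wilcoxon test into your protocol now as primary, because it emphasizes early deaths.

2. Run all foods together, ideally in five or more independent trials.

3. Compare each alternative with the control using `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)` in R, and correct for three comparisons. Always show logrank (`rho = 0`) too, without switching to whichever looks better.

4. Report Kaplan-Meier mean differences with confidence intervals, and ages at 75% mortality. Claim no practical difference only when the interval supports it. A logrank p-value or single hazard ratio cannot do that.

5. Verify the timing by plotting trial-averaged daily mortality, −ln(1 − deaths/number at risk), on a log scale. Early effects separate and then converge, while proportional effects stay parallel.

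The evidence for this timing comes from one laboratory, so run a pilot if you change temperature, sterilize the worms or start diets in adulthood.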